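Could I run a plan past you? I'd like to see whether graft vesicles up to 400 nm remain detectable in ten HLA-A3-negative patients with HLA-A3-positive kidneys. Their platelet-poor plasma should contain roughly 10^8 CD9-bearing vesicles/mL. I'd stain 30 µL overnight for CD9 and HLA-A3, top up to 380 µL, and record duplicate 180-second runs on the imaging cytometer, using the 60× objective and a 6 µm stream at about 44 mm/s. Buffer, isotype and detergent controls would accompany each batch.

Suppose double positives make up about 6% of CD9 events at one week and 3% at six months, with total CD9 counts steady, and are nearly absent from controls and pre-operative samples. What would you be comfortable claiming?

Let's ride along with one graft vesicle. It leaves the blood in plasma, collects antibodies overnight, and is diluted about thirteenfold. Kept cold, it should remain intact and labelled. To fake a halving, handling would have to selectively lose half the donor signal in later samples, which is unlikely with matched processing and steady CD9 counts.

Now it enters the stream. Could a neighbour share its image and create a false double positive? We have roughly 8 million CD9 vesicles per mL flowing at 1.2 nL per second, giving ten per second, about 4 mm apart. The chance of another lying within a few micrometres is roughly 0.1%, far below 3%. Unlabelled neighbours add no antibody signal, and the pre-operative samples argue against nonspecific staining.

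Each run gives us roughly 1,800 CD9 events, including about 105 double positives early and 53 later, comfortably above a nearly empty background.

We can claim that donor-derived CD9-positive, HLA-A3-positive vesicles remain detectable at six months, at about half their one-week concentration, falling from roughly 6 to 3 million per mL of plasma. That describes circulating abundance, which reflects both release and clearance.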